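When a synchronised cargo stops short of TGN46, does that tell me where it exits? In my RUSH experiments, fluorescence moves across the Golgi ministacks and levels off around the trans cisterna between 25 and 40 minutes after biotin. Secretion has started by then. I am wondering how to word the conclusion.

It does not, because cargo entering the cis-Golgi and cargo accumulating in the TGN average to a position between them. Before claiming bypass, chase for at least 60 minutes, until the ER empties, and look for late TGN46 overlap. Use immunogold electron microscopy during the plateau to look for separate cis and TGN pools. Then test whether a soluble reporter with a furin site is secreted cleaved, since furin resides mainly in the TGN. Agreement among all three supports passage. Reports from different labs conflict, so test your own cargo.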